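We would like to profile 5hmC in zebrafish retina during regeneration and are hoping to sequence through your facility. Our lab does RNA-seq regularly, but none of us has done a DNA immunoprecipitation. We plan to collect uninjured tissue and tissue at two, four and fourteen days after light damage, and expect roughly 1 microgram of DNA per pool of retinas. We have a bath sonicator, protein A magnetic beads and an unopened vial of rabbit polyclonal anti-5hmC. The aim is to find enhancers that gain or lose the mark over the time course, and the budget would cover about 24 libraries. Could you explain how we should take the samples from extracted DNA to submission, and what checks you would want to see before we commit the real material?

I'd use hMeDIP-seq, ligating adapters before immunoprecipitation and amplifying only afterwards, because PCR copies lack 5hmC. Three independent pools per time point, each with a matched input, make your 24 libraries.

Treat the DNA with RNase, quantify by fluorescence and shear to 200 to 400 bp. An ordinary cleaning bath shears unreliably, so borrow a dedicated instrument if necessary. End repair, A-tail, ligate adapters and clean up. Add unmodified, 5mC and 5hmC spike-in controls, and reserve 10% as input. Denature the rest at 95 °C for ten minutes and chill on ice.

Rotate overnight at 4 °C with about 1 µg antibody in 500 µL of 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton X-100. Capture with 20 µL protein A beads for two hours, wash three to five times, digest with proteinase K and purify. Amplify with unique dual indexes, choosing the cycle number by qPCR (often 10 to 14), then bead purify. Include every time point in each batch, using one antibody lot.

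Before committing, pilot everything on 1 µg portions of spare retinal DNA, comparing 0.5, 1 and 2 µg antibody with a rabbit IgG control. I'd want to see consistent shearing traces, qPCR showing roughly twentyfold or better enrichment of the 5hmC spike over the other two, negligible IgG recovery, and libraries free of adapter dimers. Shallow sequencing should confirm low duplication and gene body enrichment. If enrichment is poor, switch to chemical capture (hMe-Seal), which also suits smaller inputs.

Plan to submit about 20 µL at 10 nM with traces and an index sheet, confirming requirements when booking, and aim for 30 to 40 million read pairs each.

To identify enhancers, you will need retinal ATAC-seq or H3K27ac data. Photoreceptor loss and Müller glia proliferation will themselves change bulk 5hmC, so save tissue for histology and RNA-seq at each time point to help interpret apparent gains and losses.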